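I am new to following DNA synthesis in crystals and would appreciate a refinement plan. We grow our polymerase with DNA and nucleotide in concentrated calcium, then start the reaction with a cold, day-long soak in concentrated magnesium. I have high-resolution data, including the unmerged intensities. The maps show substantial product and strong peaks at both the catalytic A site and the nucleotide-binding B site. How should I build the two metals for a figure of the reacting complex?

Start site A as a mixture of calcium and magnesium. Placing magnesium at both sites is tempting, but calcium can still make up roughly 70-80% of site A after a day in a calcium-free soak. Complete exchange at site B does not rule this out, perhaps because that metal exchanges along with the nucleotide. Nor does product rule it out, since product builds up throughout the soak while occupancy describes the moment of freezing.

1. List all the cations used from purification through cryoprotection, including sodium. Given your growth conditions, begin site A with 0.7 calcium and 0.3 magnesium as alternatives.

2. Refine those occupancies with a total no greater than one, holding the B-factors near those of the coordinating atoms. Give site B and the reactant/product fractions their own parameters. Restart from different ratios to see whether they converge.

3. Examine the scattering. Calcium ions have 18 electrons, against 10 for magnesium or sodium, so a light ion in a mostly calcium site leaves positive difference density or takes an unusually low B-factor. Also refine calcium alone to occupancy p. If the site is full, its calcium fraction is roughly (18p − 10)/8. A p near 0.56 therefore requires no calcium.

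4. Loosen the restraints and measure the metal-oxygen distances. Expect about 2.1 Å for magnesium, 2.3-2.5 Å for calcium or sodium, and intermediate values for mixtures. Long bonds alone cannot establish sodium.

5. Keep Friedel mates separate and calculate an anomalous difference map. Calcium gives much more signal than either light ion, particularly at longer wavelengths. An absent peak counts only if sulfur or phosphorus is visible.

Label the occupancies in your figure as approximate. The evidence for the starting ratio is narrow, and another enzyme, a warmer soak or less calcium may allow full exchange. Accept a light ion if there is no excess scattering. If you need pure magnesium at site A, grow without calcium or verify the exchange directly.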